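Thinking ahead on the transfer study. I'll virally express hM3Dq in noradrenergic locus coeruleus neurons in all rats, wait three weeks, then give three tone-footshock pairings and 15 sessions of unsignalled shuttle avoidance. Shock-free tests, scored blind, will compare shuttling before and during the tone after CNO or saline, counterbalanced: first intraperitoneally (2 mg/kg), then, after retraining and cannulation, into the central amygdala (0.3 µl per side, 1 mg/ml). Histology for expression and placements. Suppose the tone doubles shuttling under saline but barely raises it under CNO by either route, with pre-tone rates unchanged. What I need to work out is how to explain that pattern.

I first wonder whether CNO could do this without hM3Dq, since every rat expresses the receptor and saline controls only for injection. Some systemic CNO becomes clozapine, which can suppress avoidance. However, 2 mg/kg should yield far less than is usually needed, and sedation or impaired avoidance should also lower pre-tone shuttling. The infusion is concentrated, about 3 mM, so local off-target binding is possible, but its total dose is roughly a thousandth of the systemic one. An artefact would require both very different exposures to produce the same tone-specific loss. That seems less likely than activation of the receptor both are known to engage, though CNO in control-virus rats would test it directly.

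I also ask whether the rats have stopped responding to the tone or changed their response. Extra noradrenaline could promote freezing during the tone, displacing shuttling while sparing the baseline. That would alter the psychological explanation, so I would score freezing from the recordings before describing the effect as reduced fear.

Assuming the histology is satisfactory, my reading is that activating noradrenergic locus coeruleus neurons suppresses the expression of aversive Pavlovian-to-instrumental transfer, and that stimulating their terminals in or immediately around the central amygdala is sufficient to reproduce this. The tone normally invigorates avoidance, and increased noradrenaline there probably shifts the response towards freezing. Because CNO follows training and spares pre-tone rates, impaired acquisition or movement fits poorly. Reversal by a local adrenergic antagonist such as propranolol would tie the effect to noradrenaline itself.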